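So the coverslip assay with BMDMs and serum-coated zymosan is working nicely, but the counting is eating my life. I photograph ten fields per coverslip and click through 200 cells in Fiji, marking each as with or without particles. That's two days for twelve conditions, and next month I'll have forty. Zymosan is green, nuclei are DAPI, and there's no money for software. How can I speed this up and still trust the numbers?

Let CellProfiler count them, as it's free and handles batches. Identify nuclei from DAPI, expand them to approximate cell outlines, identify the green particles and assign them with RelateObjects. Export percentage positive and particles per cell. On future coverslips, any spare red phalloidin or WGA will give better outlines for elongated BMDMs.

Tune it on a few images you've already counted, then test on twenty others spanning low to high uptake. I'd want agreement within about five percentage points, with no bias by condition. Then lock the settings and exposures, and skim the saved overlays each run.

Touching particles are hard to split, so keep percentage positive as your main readout, with a cytochalasin D control to estimate surface binding. After a day's setup, forty conditions should run unattended.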